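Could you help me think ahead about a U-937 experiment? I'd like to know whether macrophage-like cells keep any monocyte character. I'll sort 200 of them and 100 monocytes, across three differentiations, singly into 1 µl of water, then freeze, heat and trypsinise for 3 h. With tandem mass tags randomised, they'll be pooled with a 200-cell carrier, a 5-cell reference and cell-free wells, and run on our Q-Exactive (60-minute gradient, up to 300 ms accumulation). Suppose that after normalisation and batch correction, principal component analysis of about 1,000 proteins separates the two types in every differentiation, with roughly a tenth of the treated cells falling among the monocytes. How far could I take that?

The first losses come at harvest. Treated U-937 cells adhere, so collecting floaters enriches poor responders, while gentle detachment leaves the most spread cells behind. Freezing and heating in water then favours soluble proteins, and some peptide sticks to the well, so you will mostly see abundant intracellular proteins and few surface markers. These losses limit coverage, but are unlikely to invent your separation.

After labelling, the carrier helps with identification and absorbs further losses, but each cell's measurement still rests on its own reporter ions. Could counting noise swamp the biology? At roughly 20 to 100 ions per peptide, it contributes about 10 to 20% error, with more for weak peptides. However, PCA combines hundreds of changing proteins, and random noise would not sort randomly tagged cells by type in three differentiations.

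The overlapping tenth deserves a closer look, because a damaged or poorly digested cell yields mostly background. That should pull it towards the cell-free wells or the pooled average, though, rather than specifically towards monocytes. Check that those twenty or so cells have normal total signal and are spread across tags, runs and differentiations.

You can conclude that differentiation reproducibly changes the proteome and, given that check, that about a tenth of the sampled treated cells remain monocyte-like in their abundant proteins. Incomplete differentiation is the likeliest explanation. Showing that mature cells retain monocyte character would need both programmes in the same cells, for example by index sorting for CD11b and comparing their profiles.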